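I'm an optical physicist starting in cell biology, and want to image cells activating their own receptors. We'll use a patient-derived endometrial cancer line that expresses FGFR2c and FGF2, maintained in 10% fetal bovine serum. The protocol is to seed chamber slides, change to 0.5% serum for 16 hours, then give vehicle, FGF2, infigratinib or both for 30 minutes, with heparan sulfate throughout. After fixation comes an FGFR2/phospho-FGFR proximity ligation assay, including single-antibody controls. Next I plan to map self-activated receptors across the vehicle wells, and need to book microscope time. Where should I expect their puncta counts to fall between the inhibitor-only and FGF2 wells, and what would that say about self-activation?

What must happen for a vehicle well to light up? The cells have to make FGF2, export it and keep it near their receptors. Expression only covers the first step. FGF2 has no signal peptide, and much of it stays inside the cell. The exported fraction mostly clings to surface heparan sulfate.

Does that supply survive the protocol? I assume expression was measured in 10% serum. Serum can stimulate FGF2 production, so sixteen hours at 0.5% may reduce it. Results on this are mixed, though, and some FGF loops in other cell types persist without serum. Free FGF2 also loses activity at 37 °C. Would the added heparan sulfate help? It stabilises the ligand and supports receptor binding. But it can also draw FGF2 off the cells into a much larger volume. Any medium change at dosing then discards that pool, with only thirty minutes to rebuild it. Phosphatases keep working meanwhile. The FGF2 wells get fresh ligand, so they would hide this loss.

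Could the assay supply puncta anyway? Some, yes. Single-antibody controls reveal probe background, and infigratinib should act quickly enough to set a useful floor. I am therefore less worried about detection than about ligand supply.

I expect vehicle counts close to the inhibitor-only wells and far below the FGF2 wells. I am moderately confident, since a strong loop could survive starvation. A low count would mean little self-activation under these conditions. It would not exclude self-activation in normal culture.

Before booking the long mapping session, I would run one pilot slide with vehicle and infigratinib, comparing starved cells with cells kept in 10% serum. Add the treatments without replacing the medium. Then book time for whichever condition shows a clear excess over its inhibitor control. If that is full serum, check that an FGF2-neutralising antibody lowers the signal before calling it self-activation.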